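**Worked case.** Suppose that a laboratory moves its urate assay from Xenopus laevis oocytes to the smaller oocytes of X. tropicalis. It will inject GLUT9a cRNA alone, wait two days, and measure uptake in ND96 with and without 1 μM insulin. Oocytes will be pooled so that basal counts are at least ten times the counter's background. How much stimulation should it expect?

**Solution.** Smaller cells raise fears of a weak signal, but pooling takes care of that.

More consequential is that the hormone must work through the cell's native machinery, in a saline adopted by custom. The ions in a saline can influence how much of a stimulus gets through, so an ordinary recipe may conceal regulation every time it is used.

In X. laevis, ND96 does just this. Its 2 mM K⁺ leaves GLUT9a almost unmoved by insulin, whereas uptake roughly triples without K⁺, probably because signalling is stronger. We should therefore suspect that X. tropicalis will show little stimulation, which could be mistaken for a species difference. Only a direct check can establish whether it shares the sensitivity.

The laboratory should divide one batch between ND96 and an isotonic K⁺-free version, made by replacing the KCl with NaCl. Each medium is used throughout 30 minutes of insulin pretreatment and 60 minutes of uptake, with linearity confirmed, and each needs untreated and water-injected controls. If K⁺ is concealing a response, stimulation should emerge in its absence. Since basal transport may shift too, report background-subtracted stimulated uptake both divided by basal uptake and minus basal uptake.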